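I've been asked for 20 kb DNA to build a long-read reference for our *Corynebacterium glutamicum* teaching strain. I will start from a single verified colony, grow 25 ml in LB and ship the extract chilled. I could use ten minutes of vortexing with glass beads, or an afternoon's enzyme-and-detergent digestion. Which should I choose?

A mixed culture would normally be my first worry, but the verified colony deals with that.

The real difference is whether I batter the wall or dissolve it. Battering is dependable but fragments any long chain present, whereas dissolving protects length if the reagents can get in. Vortexing could hand me 2–8 kb DNA, and the reference would lose contiguity at longer repeats.

I'll take the afternoon, then, but the ingredients matter, as detergents unaided can fail on this species. Zymolyase makes an effective partner, giving around 20 kb, although I'd never have picked a yeast glucanase for cells without that glucan. It comes with protease mixed in, which may be the explanation.

Since this is known from one isolate, I won't improvise. I need 30 units of Zymolyase 100T in 2 ml of buffer with 5 mM DTT, 250 mM NaCl, 2 mM EDTA, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80. The cells get 30 minutes at 50°C and 3 hours at 37°C, then a gentle phenol extraction and a sizing gel.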